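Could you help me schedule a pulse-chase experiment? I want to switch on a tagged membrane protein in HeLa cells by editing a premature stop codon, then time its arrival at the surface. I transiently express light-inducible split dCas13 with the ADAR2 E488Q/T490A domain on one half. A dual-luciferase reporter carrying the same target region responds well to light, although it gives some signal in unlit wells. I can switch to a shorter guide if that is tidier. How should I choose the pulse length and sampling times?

First, transfect the reporter with only the deaminase-bearing half and no guide. Your timing depends on little tagged protein existing before the pulse, but an overexpressed hyperactive deaminase can repair stop codons unaided. Protein could be reaching the surface long before your time zero, and a shorter guide would barely change that.

Call that condition A. Alongside it, run reporter alone (R), A plus targeting guide (G), and the complete editor in darkness (D) and light (L). Normalize to the control luciferase on the reporter plasmid and match deaminase expression. Also run G with a non-targeting guide, and A with the deaminase on an unrelated protein, to check whether pairing or Cas13 is required.

Estimate unguided editing as A−R, the guide's increment as G−A, and dark reassembly as D−G. Interactions make these approximate.

If (A−R)/(D−R) is large, compare your variant with wild-type and E488Q. E488Q/T490A tends to boost induced editing and leak together. Take the best L/D that still yields enough protein to follow. Reducing expression is worth testing, though the benefit is uncertain. Redesign the guide for leak only if G−A is substantial, and revisit the split site or dimerizer if D−G is.

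Next, tile spacer lengths and mismatch positions under both lighting conditions. Retain 50-nucleotide candidates, which can edit better than 30-nucleotide ones. Budget your signal window from L/D, because L/R promises contrast you will not have.

Then repeat the controls on the membrane-protein transcript itself. The evidence that the deaminase dominates comes from one overexpression reporter setup, and your transcript may fold differently. Sequence RT-PCR products and calculate editing as the guanosine peak over the summed adenosine and guanosine peaks.

Finally, choose the shortest pulse that gives tagged protein clearly above a matched dark sample. Use a pilot time course to locate the surface rise, then sample closely around it, with dark controls at every point.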